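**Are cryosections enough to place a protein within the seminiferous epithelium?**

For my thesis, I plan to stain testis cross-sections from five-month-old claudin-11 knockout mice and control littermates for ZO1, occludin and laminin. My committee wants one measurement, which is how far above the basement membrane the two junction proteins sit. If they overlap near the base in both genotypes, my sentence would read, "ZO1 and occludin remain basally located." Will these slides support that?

**Best answer**

Yes. A cross-section displays the epithelium from basement membrane to lumen, which is the axis you need.

This stain causes trouble when people take basal overlap to mean intact junctions. In adult mice without claudin-11, ZO1 and occludin still colocalize basally in sections, yet ZO1 is fragmented in tubules mounted whole, and the barrier lets antibody-sized tracers through. Your sentence concerns only depth, however. A protein's height above the basement membrane can be measured whether it forms an unbroken belt or separate patches.

Cut fresh-frozen sections at 8 μm and air-dry them for 30 minutes. Fix them in 95% ethanol on ice for 30 minutes, followed by acetone for 1 minute, and stain both genotypes together. Choose round tubule profiles, since oblique cuts exaggerate distances. Measure perpendicularly from the laminin beneath the epithelium to each junction protein's signal, then summarize by mouse. If the signals lie where you expect, use your sentence as written.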